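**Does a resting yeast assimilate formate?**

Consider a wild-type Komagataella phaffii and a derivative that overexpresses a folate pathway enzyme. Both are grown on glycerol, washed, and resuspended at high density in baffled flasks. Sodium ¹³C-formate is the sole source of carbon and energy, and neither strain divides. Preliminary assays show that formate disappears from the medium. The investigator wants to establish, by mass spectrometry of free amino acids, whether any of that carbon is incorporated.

The result depends above all on harvest time. A faint signal seems to call for days of feeding, but free metabolites are continually replaced, and their enrichment can peak and fall. Expect label in serine and methionine within hours, and in glycine and aspartate within a day. By three days, expect losses from most pools, with methionine a possible exception.

Starvation is the likely explanation. Formate oxidation delivers only one NADH, and assimilation demands ATP and reducing power. Once incorporation stalls, unlabelled biomass carbon dilutes the pools even though tracer remains available.

1. **Schedule the principal harvest for about 24 hours.** If possible, add a 2-hour sample to locate entry points and a later one to reveal decline.
2. **Prepare controls.** Replicate each strain on both labelled and unlabelled formate.
3. **Follow consumption.** Measure formate every 5 to 12 hours and replenish to 30 mM. Calculate q = (C₀ − C)/(Δt × X), where C₀ is the concentration after the preceding feed, C the current concentration, Δt the interval, and X the cell density. Harvest immediately if q drops sharply.
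4. **Stop metabolism.** Use 60% methanol at about −27 °C, followed by rapid filtration and extraction in hot 75% ethanol.
5. **Calculate labelling.** Correct areas for natural isotopes other than the metabolite's own carbons, and normalise each fragment's isotopologues to their sum. Subtract the sample's M+0 fraction from the control's.
6. **Check reliability.** Controls must agree with theoretical distributions within 5%, and the difference must exceed both this measured error and replicate scatter.
7. **Locate the label.** Begin with serine and methionine. Enriched fragments lacking the carboxyl carbon support direct incorporation, whereas carboxyl-only enrichment may reflect ¹³CO₂ refixation.

The recommended time has limited support and may shift with preculture, so measure the later loss in your own system. It need not occur in growing cells, cells with another energy source, or protein-bound amino acids.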